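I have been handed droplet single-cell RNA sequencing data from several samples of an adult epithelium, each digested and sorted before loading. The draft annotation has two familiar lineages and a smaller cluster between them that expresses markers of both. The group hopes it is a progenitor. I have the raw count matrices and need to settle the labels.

Most people would compare the cluster's size with the platform's expected doublet rate and accept it if it is too large to explain. But that rate covers only cells that meet by chance. Epithelial neighbors can stay joined through digestion and sorting, pushing estimated rates to roughly 30%. Finding few epithelial-stromal doublets would not reassure me, since those cells share no tight junctions.

I will cluster each sample separately, before any integration or trajectory work. Cell cycle scoring comes first, because dividing cells can have high counts and mixed markers, and I want to keep a cluster distinguished by genes such as Mki67.

Then I have four questions. Are UMI and gene counts higher than in both candidate parents? Does the cluster lack markers that separate it from both? Do DoubletFinder calls concentrate there, with a 20% expected rate, pN = 0.25 and pK swept for each sample? Finally, can I rebuild it from its parents? For that, I will take each parent's mean normalized expression, average the two, and look for a correlation of at least 0.99 with the cluster's mean. Related cells always correlate well, so I will also compare each parent alone.

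If all four answers are yes, I will remove the cluster and report putative doublets. Its implied overall rate is fAB / (2 × fA × fB), using the barcode fractions of the cluster and its parents. This overshoots with preferential pairing or a large cluster, and an extreme value should send me to check digestion, ambient RNA and whether real cells are mixed in.

Next I will merge the cleaned samples, repeat at 10%, and ask whether the population recurs across dissociation protocols and fits lineage tracing. These cutoffs are working choices, so rare intermediates remain possible. A cluster with singlet-level counts or its own markers stays, but I want both programs stained within individual cells before we name it.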